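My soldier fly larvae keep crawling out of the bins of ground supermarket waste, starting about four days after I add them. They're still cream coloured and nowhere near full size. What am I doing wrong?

Most likely the waste is too wet. Ground fruit and vegetables are often 85 to 90% water and release it over a few days, so the bin turns airless and the larvae leave, climbing easily up the wet walls. Overheating is the next suspect, and the two often occur together.

While they are crawling, push a thermometer into the busiest spot, dig to the bottom and squeeze a handful. Then work through these causes:

1. If liquid pools or streams out, or the bottom smells foul, it is too wet. Drain it and mix in wheat bran, ground dry bread or coir until a squeeze gives only a few drops. Aim for about 70% moisture, which usually takes 15 to 25 kg of bran per 100 kg of wet produce.
2. If the core is around 40 °C or higher, it is too hot, as larval heat climbs quickly at about this age. Split the bin, keep the feed about 5 cm deep and increase airflow, aiming for 28 to 35 °C.
3. If only skins and fibre remain, they are hungry or crowded. Stock about four larvae per square centimetre and allow roughly 1 kg of wet feed per 1,000 larvae in total, split over three feeds.
4. If there is condensation or a sharp ammonia smell, ventilation is poor. Replace solid lids with mesh, leave gaps between bins and cut back on meat and fish.

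If nothing stands out, put a few hundred escapees on chicken feed at 70% moisture and a few hundred on a shallow layer of your waste. If only those on waste leave, suspect the batch, such as too much citrus, salt or fermented material, and dilute it or use fresher stock.

Meanwhile, wipe the walls dry and put a band of dry bran around the edge of the feed, since dry larvae climb poorly. The escapees can go back in once conditions are fixed.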